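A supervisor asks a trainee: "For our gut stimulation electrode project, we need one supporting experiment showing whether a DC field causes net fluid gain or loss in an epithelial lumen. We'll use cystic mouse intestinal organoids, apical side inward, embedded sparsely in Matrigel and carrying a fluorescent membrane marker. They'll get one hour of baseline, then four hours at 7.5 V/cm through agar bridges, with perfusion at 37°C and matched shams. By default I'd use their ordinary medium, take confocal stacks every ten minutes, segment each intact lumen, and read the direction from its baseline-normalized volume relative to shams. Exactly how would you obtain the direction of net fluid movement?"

I need the sign of net fluid movement into a closed compartment. Luminal fluid is essentially incompressible, so a change in enclosed volume reports what entered minus what left. With the apical side inward, that compartment corresponds to the gut lumen. Secretion, absorption and electro-osmosis could all contribute, but I don't have to separate them to get the net direction.

Could shape fool me? A field might elongate or displace an organoid, which would corrupt a single cross-section, but full stacks capture the volume. Cell swelling could alter the outer diameter, but the membrane marker lets me segment the apical boundary itself. If the wall contracts and squeezes fluid out, that is still real fluid loss. Rupture would be a different matter, but I am measuring intact lumens, and ten-minute sampling should distinguish abrupt collapse from a sustained trend. Growth, basal secretion and imaging effects are covered by the baseline and shams.

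The field could also change the surroundings. Agar bridges keep electrode products away, while perfusion at 37°C carries off Joule heat and limits evaporation and changes in medium composition. Sparse embedding keeps neighbors from pressing on each other or distorting the local field. Ordinary medium supplies the ions needed for transport, and because these organoids are already cystic, they have room to shrink as well as swell. I see no remaining artifact likely to reverse the sign.

I would therefore go ahead with the default. For each lumen, I would multiply the segmented voxel count by voxel volume, divide by its mean baseline volume, and compare the four-hour change with time-matched shams, treating independent chambers as replicates. A ratio above the sham value means the field drives net fluid gain, and one below means net loss relative to no stimulation. The same curves show whether that loss is actual emptying, with a ratio below one, or just slower filling.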